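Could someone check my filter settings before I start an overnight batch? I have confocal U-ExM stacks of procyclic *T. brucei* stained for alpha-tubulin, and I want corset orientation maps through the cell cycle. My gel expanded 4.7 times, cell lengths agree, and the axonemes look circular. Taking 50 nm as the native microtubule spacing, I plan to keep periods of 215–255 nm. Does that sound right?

Structures within one cell can expand by different amounts. Corset microtubules end up about 300 nm apart, apparently sixfold, even when gel, length and axonemes indicate about 4.7-fold, so your filter would probably exclude them. Fourier-transform about ten flat patches and search 190–470 nm across the stripes. Check that inverse-transforming the dominant band restores the stripes and that removing it largely erases them. Then centre your window on your measured mean, probably allowing about 240–380 nm. Measure first, because the 300 nm figure comes from a single protocol.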